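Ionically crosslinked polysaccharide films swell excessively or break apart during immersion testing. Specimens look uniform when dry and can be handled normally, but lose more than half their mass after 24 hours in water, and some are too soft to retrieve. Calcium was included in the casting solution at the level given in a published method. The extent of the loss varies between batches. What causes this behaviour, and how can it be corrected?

The most likely cause is too little effective crosslinking. A casting solution tolerates only a little calcium before it gels, often too little to make the dried film water resistant. A published dose may also transfer poorly, because binding depends on the polymer grade.

The usual correction is to crosslink after drying. Immerse films in 2 to 5% calcium chloride for 5 to 10 minutes, rinse briefly and dry under light restraint. If they swell or wrinkle in the bath, include about 30% ethanol. Treat half of one film and immerse both halves, since a marked improvement confirms the diagnosis.

Some loss is simply leaching. Glycerol and free salts wash out almost completely, so a film containing 30% glycerol can lose that much with its network intact. Subtract these components and calculate losses from initial dry mass. Preweighed mesh baskets make soft specimens retrievable.

Batch variation suggests uneven calcium distribution or differing pH. Add calcium slowly to a hot, stirred solution, keep the pH consistent and above about 4, and check the salt's form, as the dihydrate supplies a quarter less calcium than the anhydrous salt.

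Keep the immersion medium constant too, because phosphate, citrate and sodium salts strip calcium. If treated films still disintegrate in pure water, change to a high-guluronate alginate or a pectin with lower esterification.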